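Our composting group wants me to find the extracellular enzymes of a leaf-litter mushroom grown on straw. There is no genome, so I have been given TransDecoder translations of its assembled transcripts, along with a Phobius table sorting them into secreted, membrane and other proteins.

I should not throw out the membrane category yet. TransDecoder can add residues ahead of the true start, which can lead Phobius to mistake an enzyme's signal peptide for a transmembrane segment. Wherever I see an N-terminal helix without a signal peptide, I will restart the sequence at the last methionine before that helix and repeat the prediction. Those that now show a signal peptide join my candidates before I filter out remaining helices. Real anchors can also switch calls, so I will mark these additions and check where their fungal homologs begin.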